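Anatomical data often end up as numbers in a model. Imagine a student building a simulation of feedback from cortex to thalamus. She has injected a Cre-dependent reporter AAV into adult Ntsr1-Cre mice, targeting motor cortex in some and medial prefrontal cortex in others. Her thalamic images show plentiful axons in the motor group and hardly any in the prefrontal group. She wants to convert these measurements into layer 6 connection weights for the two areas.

Notice that one Cre line is being trusted to label the same cell class in two different areas. In motor cortex, Ntsr1-Cre does mark layer 6 corticothalamic neurons. In prefrontal cortex, the evidence is thin and varies by lab. GN220 can mark just a few layer 5a neurons that project heavily to accumbens, whereas a line listed as GN209 marks chiefly layer 6. We do not know whether the founder causes that difference. Her small weight could therefore reflect which cells were labeled.

Before fitting anything, she should identify her line and test her own tissue. She should amplify the reporter with an antibody and locate the somata against calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. She should count them too, because sparse labeling alone can leave the thalamus blank. Next, she should measure axon length per imaged volume in both accumbens and mediodorsal thalamus, comparing them within each mouse.

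If the cells occupy layer 5a, between the calbindin and Ctip2 bands, they cannot supply a layer 6 weight. FoxP2-Cre would serve better, although it includes some layer 5.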